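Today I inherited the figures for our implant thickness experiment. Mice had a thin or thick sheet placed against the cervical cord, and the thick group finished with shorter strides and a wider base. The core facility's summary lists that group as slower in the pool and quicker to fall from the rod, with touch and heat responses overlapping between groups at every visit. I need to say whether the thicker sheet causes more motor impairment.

I would distrust these footprints if one implant made the mice more sensitive, since a capable animal guarding sore paws can look worse than a weak one. But the touch and heat responses overlap throughout, so I have no pain difference to explain the gap, and both performance tests point the same way as gait.

I'll take the walkway data at face value. I'll average runs within each mouse, compare stride and base between groups with confidence intervals, and describe the thicker sheet as producing the greater motor deficit.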